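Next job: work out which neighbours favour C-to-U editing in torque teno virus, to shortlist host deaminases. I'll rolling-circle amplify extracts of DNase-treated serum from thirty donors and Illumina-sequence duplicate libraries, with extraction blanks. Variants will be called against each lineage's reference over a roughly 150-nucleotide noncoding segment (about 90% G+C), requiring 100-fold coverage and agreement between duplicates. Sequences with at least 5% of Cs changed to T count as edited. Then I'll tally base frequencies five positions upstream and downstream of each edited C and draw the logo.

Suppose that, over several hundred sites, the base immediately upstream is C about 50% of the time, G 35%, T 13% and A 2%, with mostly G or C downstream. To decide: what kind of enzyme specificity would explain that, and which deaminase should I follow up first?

The tall upstream C suggests APOBEC3G, which favours CC. But what would an enzyme with no preference give here? At 90% G+C, neighbours would be roughly 45% C, 45% G, 5% T and 5% A. Against that, 50% C is barely enriched, and G or C downstream is expected anyway. The raw logo mostly draws the segment's composition.

The base that stands out is T, at roughly 2.5 times expectation, which points toward a TC preference. That estimate is provisional, because strand composition and dinucleotide frequencies may be uneven, and several hundred sites in so short a segment will include the same positions repeatedly. I need the fraction of available TC, CC, GC and AC sites edited, on the edited strand of each reference, and a logo normalised to the contexts of all its Cs.

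These frequencies give no reason to put APOBEC3G first. If the T enrichment survives normalisation, I'll follow up the TC-preferring APOBEC3s, starting with A3A and A3B, though this motif alone cannot single out one.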